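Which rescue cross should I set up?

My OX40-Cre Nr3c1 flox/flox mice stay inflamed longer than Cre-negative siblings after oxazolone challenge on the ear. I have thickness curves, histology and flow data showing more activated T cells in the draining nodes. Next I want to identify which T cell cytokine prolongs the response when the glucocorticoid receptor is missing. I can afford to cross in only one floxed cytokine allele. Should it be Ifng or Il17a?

First put your mutant marrow into Cre-negative hosts and see whether the prolonged swelling comes with it. OX40-Cre is extensively active in normal epidermis and hair follicles, so assume your mice lack the receptor in keratinocytes as well as T cells. Sibling controls cannot separate those losses, and inflamed skin can activate perfectly normal T cells. You could spend a year chasing a downstream cytokine.

Use irradiated, congenically marked hosts. Give one group Cre-positive flox/flox marrow and another Cre-positive marrow with wild-type Nr3c1. Wait eight to twelve weeks, check chimerism, and then sensitize and challenge. Switch to Rag-deficient hosts if leftover host T cells could hide the effect. To exclude other blood lineages, transfer purified T cells, using plenty so that lymphopenia drives less activation.

Alongside that, do the following.

1. Give wild-type marrow to mutant and control hosts to test the skin's contribution.
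2. Breed donors with one maternally inherited Cre copy, as fathers often transmit recombined alleles, and add a Rosa26 reporter.
3. Look for the reporter in sections of unchallenged ear. A negative OX40 stain does not exclude recombination.
4. Assay Nr3c1 deletion in sorted keratinocytes and T cells, as it may differ from the reporter.
5. Inspect untreated mutants. Big skin-draining nodes with normal spleen and mesenteric nodes point toward skin. Any spontaneous disease that survives a Rag-deficient cross does not need T cells.

Don't cull over a heavy deleted band in ear clips. Deleted plus floxed, with no wild-type band, is the predicted pattern. Look for inherited deletion in sorted B cells and Cre-negative siblings.

If the phenotype follows the donor, choose your cytokine from what those donor T cells overproduce. If it follows the host, investigate the epidermis. The evidence for this problem comes from reporter imaging and a single floxed gene, so check your own allele. If keratinocytes leave it intact, your existing mice may do.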